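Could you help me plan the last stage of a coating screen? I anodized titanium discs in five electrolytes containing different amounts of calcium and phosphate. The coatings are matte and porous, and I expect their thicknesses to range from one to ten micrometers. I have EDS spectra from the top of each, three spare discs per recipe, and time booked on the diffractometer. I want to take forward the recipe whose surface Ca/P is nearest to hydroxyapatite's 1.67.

Keep all five recipes until you have measured polished cross-sections. On rough coatings, top-down Ca/P can run up to about 0.5 higher, and the excess varies enough to change the winner.

1. Collect thin-film diffraction patterns before cutting.
2. Cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and colloidal silica. Confirm in the microscope that the outer edge survived.
3. Run at least three separate EDS line scans per recipe from the metal outward, spread across your discs, at 12 kV and 5,000–10,000×. Take three points per micrometer, or ten on thin coatings.
4. Average the outermost 2 µm, omitting resin, voids and the titania-rich inner layer. On coatings near 1 µm thick, use 0.5 µm and expect some signal mixing.
5. Divide mean calcium by mean phosphorus, in atomic percent, for each scan. Rank recipes by their means and report the spread.

Sections tend to match diffraction better, but the evidence is limited, so check the ranking against your patterns. Report the top-down values too, because wet polishing may remove soluble calcium salts.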